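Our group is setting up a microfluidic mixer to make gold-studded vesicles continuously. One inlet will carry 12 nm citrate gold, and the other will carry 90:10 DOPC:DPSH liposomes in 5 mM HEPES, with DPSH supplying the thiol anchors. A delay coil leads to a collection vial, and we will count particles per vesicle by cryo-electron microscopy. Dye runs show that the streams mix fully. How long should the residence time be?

Change the liposome feed before tuning the coil. Each DPSH carries an anionic phosphate, citrate gold is also anionic, and your buffer barely screens them. Even perfectly mixed particles will mostly stay too far from the membrane to reach a thiol, so a longer coil is unlikely to help.

1. Measure the feed's zeta potential in your HEPES.
2. If it is negative, substitute cationic DOTAP for some DOPC, giving 65:25:10 DOPC:DOTAP:DPSH by mass. Verify that the sign has reversed.
3. Pump liposomes at 3 mg/mL and colloid at roughly 1 mM gold atoms, with a flow ratio of 1:2.2.
4. Stir the collected output for two hours at room temperature, then test shorter holds against that reference.
5. Increase the gold flow only while the product remains unaggregated.

These are batch conditions, so check that they transfer to your chip. In the micrographs, gold should follow the vesicle outlines, with little in the surrounding ice. Image vesicles lacking DPSH too, since DOTAP can hold gold without any sulfur bond.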